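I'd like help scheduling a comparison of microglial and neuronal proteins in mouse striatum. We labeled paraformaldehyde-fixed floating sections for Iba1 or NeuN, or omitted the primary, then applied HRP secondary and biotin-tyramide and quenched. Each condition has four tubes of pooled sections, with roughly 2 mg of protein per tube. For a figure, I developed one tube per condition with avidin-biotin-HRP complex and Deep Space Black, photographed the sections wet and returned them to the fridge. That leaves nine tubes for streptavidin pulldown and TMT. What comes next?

Plan for twelve tubes, because the photographed sections still count as replicates. Bound avidin and dark precipitate look like obstacles, yet this material generally behaves like unstained tissue after harsh lysis. Omitting it would raise your standard errors by about 15%.

Begin with the extraction, and do not soften it, since hot detergent is probably what releases the avidin. Give every tube its own sonication in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, followed by an hour at 99 °C.

Next, clear the lysates, match their protein inputs, reduce and alkylate. Bind to streptavidin at 2% SDS, wash, digest on the beads and allocate twelve TMT channels at random, flagging the photographed samples.

Finally, verify the match, as support for this practice is still modest. PCA and heatmap clustering should place stained Iba1 with Iba1, and likewise for NeuN and the control. Inspect unnormalized totals too. If stained-to-unstained log ratios consistently stray beyond those among unstained tubes, add a staining covariate or drop the flagged samples. Otherwise, analyze all twelve.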